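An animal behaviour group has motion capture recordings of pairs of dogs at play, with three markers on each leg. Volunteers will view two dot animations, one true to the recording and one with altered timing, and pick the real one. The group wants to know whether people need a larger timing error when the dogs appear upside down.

Dot j appears at x_j(t + d_j), its recorded position at an offset time. Two joints are therefore misaligned by d_i − d_j. If a leg shifts as a unit, this difference vanishes inside it, and the leg stays natural. Plausibly, both alternatives then look alive and suffer alike from inversion, leaving thresholds about equal. To give upright vision an advantage, make the difference nonzero inside every leg.

Show three random legs per dog, without the head, in both alternatives. For independently chosen segments of duration S, about 1.5 seconds, draw three offsets between −kS/2 and +kS/2, where k is scrambling strength. Assign them to each leg's three joints in a fresh random order. Every leg then has the same mean offset, (d_1 + d_2 + d_3)/3.

Show half the dots at once, with asynchronous 120 millisecond lifetimes. Find the k giving 75 percent correct with both alternatives upright, then with both inverted. For human figures, expect inversion to roughly double it. Dogs are untested, so also pilot one offset per whole leg and compare the ratios.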